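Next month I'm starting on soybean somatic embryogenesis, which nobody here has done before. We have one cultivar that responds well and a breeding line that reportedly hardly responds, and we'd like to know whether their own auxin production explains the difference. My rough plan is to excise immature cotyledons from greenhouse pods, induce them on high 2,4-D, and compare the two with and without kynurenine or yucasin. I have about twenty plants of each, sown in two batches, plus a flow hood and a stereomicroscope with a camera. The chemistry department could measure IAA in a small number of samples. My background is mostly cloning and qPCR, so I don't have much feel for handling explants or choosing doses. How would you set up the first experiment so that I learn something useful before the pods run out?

Use the first sowing to confirm the genotype difference and find workable doses, saving the second for the real comparison. Tag flowers and practise dissecting a few pods first.

Choose seeds 3 to 5 mm long, since stage strongly affects response. Sterilise pods in 70% ethanol for 30 seconds and 1% hypochlorite for 15 minutes, then rinse three times. Remove the embryonic axis and lay cotyledons flat side up on MS salts, B5 vitamins, 3% sucrose, 40 mg/L 2,4-D and 0.2% Gelrite, pH 7.0, at 25 °C in dim light.

Try 0, 10, 30 and 100 µM yucasin, all with 0.1% DMSO, on three plates of ten cotyledons per line and dose, spreading donor plants across treatments. Yucasin can kill freshly dissected Arabidopsis embryos unless they first get a day without it. Soybean may differ, so check by moving a few extra cotyledons to 0 and 100 µM after a day on plain induction medium. Photograph weekly, scoring survival at two weeks and embryos at four to six. If the second sowing is ready sooner, use the start time and highest dose that leave tissue healthy.

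In that round, add kynurenine as an independent check and an IAA rescue, splitting each seed's cotyledons between treatment and control. Ask the chemists how much tissue they need, then freeze three untreated pools per line at days 0 and 7.

Lower IAA in the poor line, plus rescuable inhibition in the good one, would support your idea. Inhibition alone only suggests that auxin synthesis is needed.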